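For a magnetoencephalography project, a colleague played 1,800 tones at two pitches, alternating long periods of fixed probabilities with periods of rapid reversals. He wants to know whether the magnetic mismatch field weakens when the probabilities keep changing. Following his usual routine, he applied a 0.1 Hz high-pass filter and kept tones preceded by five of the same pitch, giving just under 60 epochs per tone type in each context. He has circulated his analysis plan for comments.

The detail that stands out is fewer than 60 lightly filtered epochs per cell for a difference between two difference waves. That count serves well for showing a mismatch field. Its change with context is smaller, however, and has around twice the measurement error, whether the sensors are magnetic or electrical. His plan risks a false negative, however clear the field itself looks.

The main revision is to shorten the required history from five tones to two. He should treat every pitch switch following two or more identical tones as a deviant and use each run's third tone as a standard, in both contexts. If the common pitch has probability 0.85, he can expect almost double the epochs and a little over 70% of the former standard error, without touching the filter.

The plan should name this rule as primary, retain five tones as a secondary check, and include a comparison with run lengths matched between contexts. The counting argument carries over to his instrument, but the direct evidence comes from EEG. He should therefore report effect sizes and intervals for both rules.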